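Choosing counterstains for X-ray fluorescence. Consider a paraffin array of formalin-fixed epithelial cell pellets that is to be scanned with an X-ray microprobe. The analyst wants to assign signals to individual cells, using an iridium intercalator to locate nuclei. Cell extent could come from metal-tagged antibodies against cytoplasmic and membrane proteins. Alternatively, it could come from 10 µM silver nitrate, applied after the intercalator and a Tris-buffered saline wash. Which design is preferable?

Use the antibodies, and omit silver. Scale each well-stained cytoplasmic or membrane map so that its 0.5th to 99.5th percentile range spans 0–1, average the maps, and segment the result together with the nuclear image.

The silver sequence leaves flakes containing both metals, which can be mistaken for sample and also appear in the iridium map. Well-separated emission lines offer no protection, because both elements are physically present in each deposit. Reserve silver for work that requires it, and then only after checking for flakes alongside single-stain controls.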